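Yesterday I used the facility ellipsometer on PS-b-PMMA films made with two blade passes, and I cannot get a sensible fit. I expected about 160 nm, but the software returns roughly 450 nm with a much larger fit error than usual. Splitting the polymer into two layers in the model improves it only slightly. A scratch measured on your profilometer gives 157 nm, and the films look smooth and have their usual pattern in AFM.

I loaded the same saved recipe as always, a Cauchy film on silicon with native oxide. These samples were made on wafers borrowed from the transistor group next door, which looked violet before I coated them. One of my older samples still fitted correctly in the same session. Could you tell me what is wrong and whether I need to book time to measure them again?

Your borrowed wafers almost certainly carry about 285 to 300 nm of thermal oxide, and you shouldn't need to measure again as long as the raw data were saved. That oxide is standard for transistor work and looks violet. Your recipe assumes only native oxide, so it counts the extra as polymer, and 157 nm plus about 295 nm matches your 450 nm result. The refractive indices are close enough to give roughly the right total, but different enough to spoil the fit.

Ask the transistor group for the oxide thickness, then reopen your data with a model of silicon, thermal oxide and one Cauchy layer. Two passes of the same polymer need only one layer. Fix the oxide at their value, start the polymer at 157 nm with an index near 1.55 at 633 nm, and fit the thickness before freeing the index. You should land close to the profilometer value with your usual fit error. Avoid fitting both thicknesses together, because they trade off against each other.

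If the fit remains poor, book a few minutes to measure an uncoated piece of the same wafer, or a spare sample with the polymer washed off in toluene, and use that oxide value. Save the new recipe under a different name so the original still works for your usual wafers.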